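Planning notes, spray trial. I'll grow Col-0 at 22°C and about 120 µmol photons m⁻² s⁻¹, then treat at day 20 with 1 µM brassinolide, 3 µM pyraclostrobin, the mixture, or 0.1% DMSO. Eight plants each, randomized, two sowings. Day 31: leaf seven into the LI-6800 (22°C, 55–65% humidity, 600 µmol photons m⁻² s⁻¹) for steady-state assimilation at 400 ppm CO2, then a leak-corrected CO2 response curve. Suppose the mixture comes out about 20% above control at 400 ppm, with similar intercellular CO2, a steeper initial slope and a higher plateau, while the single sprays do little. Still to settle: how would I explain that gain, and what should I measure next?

Put rough numbers on supply and demand first. A control leaf grown in this light might fix about 10 µmol CO2 m⁻² s⁻¹, so your gain is about 2. If stomatal opening alone caused it, intercellular CO2 would have to rise by several tens of ppm, and the leaf would move along the same response curve. You instead have similar intercellular CO2 and a higher curve, so stomata are keeping pace with greater demand.

Could the measuring light cap the response? At 600 µmol photons, with about 85% absorbed and half reaching photosystem II, the ceiling is roughly 200 µmol electrons m⁻² s⁻¹ after allowing for maximum efficiency. A plateau of 15 to 20 µmol CO2 needs roughly 80 to 110. Light at five times the growth level should therefore be near saturation, and any shortfall would tend to understate a capacity difference.

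Better mesophyll conductance could steepen the initial slope, but it has little effect once CO2 saturates, so it is unlikely to explain the higher plateau too. Leaf construction matters more: about 20% more photosynthetic tissue per area would raise both without any enzyme working faster. That is plausible after eleven days of growth, and it would be one route to a real gain.

I would explain the result as greater photosynthetic capacity per leaf area, with higher apparent carboxylation capacity and higher electron transport or triose phosphate use. Next, measure Rubisco content and activation state, alongside dry mass, nitrogen and chlorophyll per area in the same leaf. Add fluorescence during the CO2 curves, with a light response to confirm saturation. Those will separate more leaf material from more active machinery. Test the brassinolide by pyraclostrobin interaction before calling it synergy, and measure rosette biomass before claiming a growth benefit.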